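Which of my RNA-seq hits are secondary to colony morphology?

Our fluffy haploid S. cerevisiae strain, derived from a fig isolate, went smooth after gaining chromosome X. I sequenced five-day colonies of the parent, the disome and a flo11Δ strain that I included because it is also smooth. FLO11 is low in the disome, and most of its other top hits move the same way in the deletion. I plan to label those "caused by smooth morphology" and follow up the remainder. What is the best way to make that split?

For now, label them "reproduced by deleting FLO11." That is all these three strains establish.

A colony can lose its structure with very little change in expression. Deleting FLO11, however, can disturb ten or more times as many genes, including FLO10 and the upstream regulators TEC1 and MGA1. Since your disome represses FLO11, it may share that response for reasons unrelated to shape. You could even be discarding regulators that help make it smooth.

To make the split, add a smooth strain that preserves FLO11 expression:

1. Knock out CIS3, a cell wall gene, in your euploid parent. Get two independent isolates of this and of flo11Δ. Move on to other structural genes if cis3Δ remains fluffy.
2. Sequence all four genotypes from the same batch of plates. Normalize without chromosome X and compute log2 fold changes relative to the parent. Subtract one from the disome's values for chromosome X genes.
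3. Verify that FLO11 is largely retained in cis3Δ. A dip of about a third is tolerable, but strong repression defeats the purpose.
4. Of the mutants that are equally smooth, let the one with the weakest response stand for morphology. A real consequence of shape should occur in every one, although even the weakest response may include effects of that particular deletion.
5. Draw a scatterplot of each deletion against the disome, and see how far your top hits move in each. Don't rely on overall correlation, which can be nearly identical for a strong mimic and a weak one.
6. Call changes of comparable size in all smooth strains "candidate morphology effects." Call those shared with flo11Δ but missing from the quiet control "consistent with reduced Flo11." Those exclusive to the disome point to other effects of its genotype.

Experience with cis3Δ is limited to one background at four days on rich medium, so check its shape and FLO11 level on day five. Inspect the margins too, because either deletion may keep irregular edges that your disome lacks. Bulk RNA can also miss changes in small regions of a colony. Feedback from Flo11 is unproven, and putting FLO11 expression back into the disome would help show whether its repression drives the overlap.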